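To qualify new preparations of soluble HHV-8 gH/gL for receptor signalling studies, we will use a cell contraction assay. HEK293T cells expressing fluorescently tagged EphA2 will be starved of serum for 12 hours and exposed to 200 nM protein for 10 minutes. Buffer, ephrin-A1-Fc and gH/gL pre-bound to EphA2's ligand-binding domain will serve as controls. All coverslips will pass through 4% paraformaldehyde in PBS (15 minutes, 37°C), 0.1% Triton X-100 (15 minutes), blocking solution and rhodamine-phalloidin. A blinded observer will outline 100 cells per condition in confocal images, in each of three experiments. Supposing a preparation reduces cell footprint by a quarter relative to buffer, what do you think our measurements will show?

If this assay gave a wrong answer while all three controls behaved, the fault would probably lie in a step that changes measured area after the biological response has occurred. Fixation is the first candidate, because every control is also fixed and none reports the living footprint.

Paraformaldehyde can cause some shrinkage and blebbing. However, proportional shrinkage cancels in the comparison: footprints of 100 and 75 units that each lose a tenth become 90 and 67.5, still a quarter apart. To erase the difference, fixation would have to shrink buffer-treated cells by a full 25% while sparing contracted cells. Adherent cells are anchored to the coverslip, and warm, buffered formaldehyde generally preserves their footprint, with changes of roughly a few percent to a tenth. Any difference in shrinkage between conditions should be smaller still. Fixation also arrests active movement quickly enough that substantial respreading is unlikely, and Triton is applied only after the cytoskeleton has been crosslinked.

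A second candidate is selective cell loss. HEK293T cells attach weakly, so the most rounded cells could wash away, leaving a less responsive population to be outlined. Yet a cell that has lost a quarter of its footprint retains most of its attachment area. Hiding the response would require losing most responders, which is unlikely with ordinary gentle handling. Loss of a few extreme cells would only soften the effect slightly. In the remaining cells, phalloidin marks the actin-rich boundary independently of any clustering or internalisation of tagged EphA2.

The measurements should therefore show a footprint about 25% smaller with the active preparation, or roughly 0.75 times the buffer value. Ephrin-A1-Fc should also produce contraction, while gH/gL adequately pre-bound to the ligand-binding domain should give areas close to buffer. The procedure is suitable as planned.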